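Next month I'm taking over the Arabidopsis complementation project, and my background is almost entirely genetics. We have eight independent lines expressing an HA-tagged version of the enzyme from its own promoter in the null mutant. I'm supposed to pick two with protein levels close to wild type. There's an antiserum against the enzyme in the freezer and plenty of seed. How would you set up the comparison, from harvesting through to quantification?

Use a Western blot with the antiserum, since anti-HA can't detect the wild-type enzyme. Grow homozygous lines, wild type and the null together, harvesting three independent pools of twenty 10-day-old seedlings (or whichever tissue expresses the enzyme) at the same time of day.

Grind in liquid nitrogen, add 200 µL of SDS extraction buffer per 100 mg, heat and spin. Measure protein by BCA before adding reducing agent.

Run one complete replicate per gel, loading 15 µg per lane, plus wild type at 25, 50, 100 and 200% as a standard curve. Try the antiserum at 1:2,000, confirming that the band disappears in the null.

Normalize unsaturated bands to total protein staining, then choose the two lines consistently nearest wild type, preferably with single-locus insertions and full rescue. If the tagged band smears, splits or shifts unexpectedly, cross-check by enzyme activity or targeted mass spectrometry, since even small tags can sometimes weaken blot signal.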